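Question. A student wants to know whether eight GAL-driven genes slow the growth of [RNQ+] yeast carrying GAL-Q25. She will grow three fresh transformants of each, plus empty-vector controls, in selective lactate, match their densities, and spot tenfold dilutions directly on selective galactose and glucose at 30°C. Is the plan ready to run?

Model answer. Two proteins are induced at once, which matters when one does harm faster than the other can prevent it. With toxic Q97, even Hsp104 can then give only scattered colonies, and uniform rescue appears after an overnight galactose preculture, probably as Rnq1 seeds are lost.

That difficulty requires a rapidly acting toxic partner. This strain carries Q25, a short tract that does not inhibit growth, so the candidates have no damage to outrun. Empty-vector cells should grow evenly on both sugars.

The plan is ready. She should spot directly from lactate, and score a gene as inhibitory if its transformants consistently grow worse than vector on galactose while matching it on glucose.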